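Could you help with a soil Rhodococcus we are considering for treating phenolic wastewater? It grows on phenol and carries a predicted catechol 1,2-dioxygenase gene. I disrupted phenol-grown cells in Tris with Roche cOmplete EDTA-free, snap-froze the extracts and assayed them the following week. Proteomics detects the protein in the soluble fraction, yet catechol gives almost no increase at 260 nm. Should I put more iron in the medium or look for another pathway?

Repeat the extraction first. That cocktail can nearly eliminate catechol 1,2-dioxygenase activity despite lacking EDTA, and freezing can destroy it too. These hazards are known from a single yeast enzyme, so your bacterium needs its own check.

1. Divide freshly harvested, phenol-grown cells. Break both portions cold at pH 7.5 without EDTA, giving only one the cocktail.
2. Assay immediately at 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Even refrigerated extract may lose about half its activity in a day.
3. Correct for blanks lacking extract or catechol. Calculate U/mL as (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).
4. Treat some cocktail-free extract with your original dose for the original contact time, and assay it beside an untreated portion.

A rate that emerges without cocktail and drops when it returns confirms interference. Another species' enzyme cannot vouch for your buffer, since sensitivities may differ. Pursue iron or alternative pathways if the fresh, inhibitor-free extract also fails.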